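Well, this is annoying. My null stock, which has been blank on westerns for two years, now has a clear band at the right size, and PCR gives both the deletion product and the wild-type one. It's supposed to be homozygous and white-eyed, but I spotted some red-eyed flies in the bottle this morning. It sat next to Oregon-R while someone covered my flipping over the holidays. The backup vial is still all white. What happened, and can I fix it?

Your stock has almost certainly been contaminated with wild-type flies, probably the Oregon-R, through a stray fly or a mix-up during flipping. That explains the red eyes, the wild-type PCR product and the returning protein all at once. A deletion won't revert, and your backup should put things right.

1. Move the backup away from the other stocks and flip it into two or three fresh vials now, so that you have spares.
2. Once those flies have laid, run single-fly PCR on about ten of them, with Oregon-R, a known deletion sample and a no-template control. You want only the deletion product. White eyes alone aren't proof, because white and your deletion can segregate separately.
3. Confirm with a western, expand the backup and discard the contaminated bottle. Don't try to rescue it by picking white-eyed flies, since they may carry the wild-type allele, and the females may already have mated.

If the backup also gives a wild-type band and your no-template control is clean, set up 10 to 20 single pairs from it using virgin females. Genotype the parents once larvae appear, and keep only vials where both were homozygous for the deletion. If none qualify, intercross the offspring of carriers and genotype again, or recover the chromosome over a balancer. A copy from someone you've sent the stock to may be quicker, and is better than extracting it from the mixed bottle, where the genetic background has changed.

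Treat experiments done with that bottle since the holidays as suspect. Any frozen flies or saved DNA can help you date the contamination, and crosses set up from it should be checked too. Have a look through the other stocks flipped during the same period, including the Oregon-R, where stray mutant alleles would be hard to see. In future, keep the null in a different tray from wild types, and flip the backup on a different day.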